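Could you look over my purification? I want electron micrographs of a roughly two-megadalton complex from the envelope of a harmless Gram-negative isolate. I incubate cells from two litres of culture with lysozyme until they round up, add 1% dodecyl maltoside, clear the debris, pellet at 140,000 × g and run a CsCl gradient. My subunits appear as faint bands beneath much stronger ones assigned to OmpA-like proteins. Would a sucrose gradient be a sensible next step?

Change when you digest before adding a gradient. Rounded cells can still contain wall fragments, which probably bundle those OmpA-like proteins into particles that travel with your complex. Begin with detergent lysis, and collect the high-speed pellet as usual. Suspend it in your detergent buffer plus 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, repeat the ultracentrifugation and discard the supernatant, where the liberated proteins should remain. This advice rests on a single species, so keep half your cells on the original procedure and compare band patterns.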